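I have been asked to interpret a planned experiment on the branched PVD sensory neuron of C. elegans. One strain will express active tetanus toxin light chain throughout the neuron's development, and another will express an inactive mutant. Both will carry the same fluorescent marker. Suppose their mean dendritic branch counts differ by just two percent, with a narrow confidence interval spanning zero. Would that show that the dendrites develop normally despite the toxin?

Ordinarily I would treat the inactive strain as normal and read the match as no effect. The flaw is that two strains also match when both have moved by the same amount. A narrow interval does nothing to separate those cases.

I have a reason to check. Inactive toxin can slightly change branching in a fly interneuron that expresses it for most of development. This is little more than a passing observation, with no established cause, and I cannot assume that it happens in worms or adjust my counts for it.

I need worms carrying the marker alone, grown beside both toxin strains and counted blind. I will fix the smallest change that matters beforehand, then calculate intervals for all three differences. If both toxin strains fall within that margin of the marker-only worms, intervals included, I can call branching essentially normal. If both are displaced, the match concealed a change whose cause I still have to find.

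Until then, I will conclude only that the intact protein adds little beyond the inactive one.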